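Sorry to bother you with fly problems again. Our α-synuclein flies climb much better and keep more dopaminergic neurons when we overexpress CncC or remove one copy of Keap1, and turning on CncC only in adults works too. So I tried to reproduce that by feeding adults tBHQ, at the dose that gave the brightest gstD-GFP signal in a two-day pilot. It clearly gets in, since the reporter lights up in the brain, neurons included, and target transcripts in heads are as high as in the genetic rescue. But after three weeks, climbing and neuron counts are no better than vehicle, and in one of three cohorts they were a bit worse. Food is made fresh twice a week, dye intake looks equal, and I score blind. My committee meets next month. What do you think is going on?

My best bet is that tBHQ's own toxicity is cancelling the benefit of CncC, though that needs testing. It oxidises to a reactive quinone that redox cycles and consumes glutathione, a cost your genetic rescues never pay, and oxidative stress promotes synuclein aggregation. Since gstD-GFP also responds to that stress, choosing the brightest dose may have selected a harmful one.

1. Test toxicity by giving your current dose or vehicle to Keap1 heterozygous synuclein flies and to flies without synuclein. If it erodes the rescue or harms the controls, you have your likely explanation. In parallel, give synuclein flies a third, a tenth and a thirtieth of the dose, plus a two-days-per-week schedule.

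2. Induction may fade, if you have only measured it early. Check head transcripts on days 7 and 21, just before a food change. If they drop, replace food daily, adding tBHQ after cooling and protecting it from light.

3. The vulnerable neurons may respond weakly, which whole heads would hide. Co-stain for TH and GFP in the clusters you count. If those cells are dark, change compound.

Start everything this week to have results for your committee, with untreated Keap1 heterozygotes as your positive control. Also titrate CDDO-TFEA, which is gentler on cultured mouse neurons but needs validating in flies. At matched CncC target induction, choose the compound that least induces Jun/JNK stress markers (Jra and puckered) in heads. If you have enough flies, include sulforaphane or dimethyl fumarate at two modest doses as a fallback. Your adult-only rescue supports the pathway however tBHQ turns out.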